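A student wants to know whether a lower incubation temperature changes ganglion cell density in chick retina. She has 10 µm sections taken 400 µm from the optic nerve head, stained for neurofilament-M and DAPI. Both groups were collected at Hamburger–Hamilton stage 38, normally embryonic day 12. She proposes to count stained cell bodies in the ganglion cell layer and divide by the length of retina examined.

Any such count can be written as N = G + P + M, where G represents labeled ganglion cells, P represents transiently labeled precursors of other neurons, and M represents other neurons that retain the label.

Through about day 6, P is probably substantial. All neuronal classes express neurofilament-M as they begin differentiating, and some of those precursors migrate to the vitreal surface. N then exceeds G even in the innermost retina, and one would instead count Islet1-positive, Prox1-negative cells, removing cholinergic amacrine cells on day 6.

These sections, however, come from central retina at stage 38. By day 8, central labeling has already narrowed to ganglion, horizontal and bullwhip cells and the fiber layers, so P is effectively zero. Horizontal and bullwhip cell bodies occupy the inner nuclear layer, outside her counting region, so M drops out as well.

It follows that N ≈ G, and her plan is sound. She should count stained bodies surrounding a DAPI nucleus, divide by retinal length, and compare the groups using one mean per embryo.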